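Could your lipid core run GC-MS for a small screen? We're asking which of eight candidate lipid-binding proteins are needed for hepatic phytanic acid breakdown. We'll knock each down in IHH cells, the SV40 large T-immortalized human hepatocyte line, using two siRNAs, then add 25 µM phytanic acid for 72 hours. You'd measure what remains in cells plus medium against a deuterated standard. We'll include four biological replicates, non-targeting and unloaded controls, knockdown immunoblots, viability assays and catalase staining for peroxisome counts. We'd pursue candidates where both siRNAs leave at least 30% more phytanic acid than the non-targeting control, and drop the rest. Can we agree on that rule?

The 30% threshold applies to phytanic acid left over, so its meaning depends on how much the control cells consume. If they clear 80% of the load, a modest slowdown raises the remainder substantially. If they clear 10%, even a complete block leaves only 11% more. Below about 23% clearance, no knockdown could pass.

Where does accumulation work well as a readout? It works when normal cells oxidize the substrate briskly and the defect is nearly complete, as when healthy liver is compared with an inherited enzyme deficiency. Neither condition is assured here. Immortalized, dividing hepatocytes can lose much of their specialized lipid metabolism, and siRNA leaves some protein behind. With roughly first-order clearance, a knockdown that halves the rate reaches your threshold only if controls consume about 40% of the load.

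Would the planned controls reveal a shortfall? Catalase staining shows that peroxisomes exist, but says little about their alpha-oxidation activity. Immunoblots establish knockdown, and unloaded wells establish background. None measures how much substrate disappeared. IHH cells may be perfectly competent, but if they are not, you would discard all eight candidates after an apparently clean experiment.

Other concerns are better covered. Two siRNAs reduce the chance of off-target hits, and viability assays address toxicity. Pooling cells with medium, with the usual hydrolysis for total fatty acids, keeps uptake or storage from looking like breakdown.

Before agreeing to the rule, I would run one small pilot at your intended cell density and medium volume, comparing phytanic acid recovered at time zero and 72 hours in non-targeting cells and cells depleted of the known pathway enzyme PHYH. If controls clear a substantial share and PHYH knockdown comfortably exceeds the 30% margin, run the screen under your rule. If not, drop no candidates on this assay, and move the screen to cells with demonstrable turnover, such as primary hepatocytes.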